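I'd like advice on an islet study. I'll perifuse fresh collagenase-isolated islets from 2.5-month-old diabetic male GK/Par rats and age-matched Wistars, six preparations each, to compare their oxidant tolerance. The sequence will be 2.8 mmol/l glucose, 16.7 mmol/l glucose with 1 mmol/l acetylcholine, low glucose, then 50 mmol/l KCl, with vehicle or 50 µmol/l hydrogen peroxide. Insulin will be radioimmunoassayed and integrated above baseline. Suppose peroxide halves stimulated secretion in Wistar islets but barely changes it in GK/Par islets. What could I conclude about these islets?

The first thing I would consider is whether the GK/Par islets have enough secretion to lose. Their response to glucose alone is poor, and an absent response would look resistant to anything. Your protocol deals with that well, though: acetylcholine substantially restores glucose-stimulated secretion in GK islets, and KCl triggers release downstream of glucose metabolism. A floor would explain the result only if the vehicle responses were too close to baseline for a halving to show, which is unlikely with these stimuli and will be visible in your traces. Compare each preparation with its own vehicle control, and look at the raw baselines, since you are subtracting them.

You might also wonder whether the difference reflects the GK/Par genetic background rather than diabetes. It could, because this is a selectively bred line and strain and disease travel together in your comparison. But even an entirely inherited difference would be a real property of these islets. It limits what you can say about the origin of the tolerance, or about diabetic islets generally, without undermining the comparison you are making.

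You could therefore conclude that stimulated insulin secretion in freshly isolated islets from these diabetic GK/Par males is more resistant to acute exposure to 50 µmol/l hydrogen peroxide than it is in age-matched Wistar islets. The halving in Wistars shows that the challenge was effective. If the Wistar KCl response is spared, the vulnerable step probably lies upstream of depolarisation, in metabolism or cholinergic signalling; if it falls too, calcium entry or exocytosis is implicated.

Stronger antioxidant defence is a plausible explanation, which you could follow up by measuring glutathione and peroxide-removing enzymes. To call it an adaptation to diabetes, you would need to compare prediabetic or glucose-normalised GK/Par animals, and to claim better survival you would need a viability measurement.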